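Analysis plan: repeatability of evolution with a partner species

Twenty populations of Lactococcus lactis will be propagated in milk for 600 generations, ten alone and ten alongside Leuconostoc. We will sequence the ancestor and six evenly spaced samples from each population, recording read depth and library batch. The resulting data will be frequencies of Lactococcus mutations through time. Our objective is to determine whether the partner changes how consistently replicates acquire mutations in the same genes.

The comparison will be run with and without transient mutations, defined as those detected in just one sample of a population. Genes contributed by private transients increase a pair's union but not its intersection, so unequal numbers of transients can create an apparent treatment effect. A frequency cutoff retains any that briefly exceed it, and correcting for chance overlap does not undo the enlarged union.

1. We will exclude ancestral, synonymous and low-frequency variants using identical rules for both treatments.

2. We will count the samples containing each mutation in each population. This will precede grouping by gene, so that different transients in one gene cannot qualify as persistent.

3. Each population will receive a complete gene set and a persistent gene set, the latter built from mutations detected at least twice. Fixation will not be required.

4. Genes found only in the complete set will be counted per population and examined against treatment, depth and batch.

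5. For each kind of set, we will compute J = |A∩B| / |A∪B| for all 45 pairs within each treatment. The effect size will be the difference between treatment means.

6. Because pairs are not independent, we will obtain P values by reassigning treatment labels to whole populations and recalculating that difference.

7. We will repeat the persistent analysis after restoring high-frequency mutations first detected at generation 600, which had no opportunity to recur.

Both effect sizes will be reported, and conclusions about lasting parallelism will rest on the persistent sets. An effect that approaches zero, together with more transient-only genes in the less similar treatment, will be considered probably due to transients. A surviving effect will indicate that they are not its sole cause.

Nonsignificance will not be read as equal parallelism, nor persistence as proof of selection. We will also note that adaptive variants lasting less than two sampling intervals may be excluded.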